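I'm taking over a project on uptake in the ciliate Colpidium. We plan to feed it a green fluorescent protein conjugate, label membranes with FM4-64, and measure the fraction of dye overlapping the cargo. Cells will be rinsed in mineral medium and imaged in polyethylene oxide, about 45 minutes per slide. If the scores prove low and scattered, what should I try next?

Before changing the cargo, I should consider that these cells will spend very unequal periods in an environment chosen purely for my benefit. A cell can reorganise itself under such conditions while the assay seems to work perfectly. People who starve cultures of serum meet this: the cells' own growth factor can decline, probably erasing the self-stimulation under study, although added factor still gives a response.

My equivalent is the thick mounting medium. If it gradually causes dye to collect in cargo-free compartments, late cells would score low, and I might wrongly infer separate uptake routes. Compartments holding both labels could raise other scores and widen the scatter.

There is a precedent in Tetrahymena, where immobilized cells can develop apparent multivesicular phagosomes that accumulate FM4-64, more often with time and especially in polyethylene oxide. Stress is only a possible cause, and I can't assume that Colpidium does the same. I'll compare new and old mounts at a matched time after labelling, looking for large stained bodies enclosing vesicles. If old mounts have more, I'll shorten slide life, fix a rejection rule, and inspect each cell's depth with green hidden, recording and scoring only those with few or none.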